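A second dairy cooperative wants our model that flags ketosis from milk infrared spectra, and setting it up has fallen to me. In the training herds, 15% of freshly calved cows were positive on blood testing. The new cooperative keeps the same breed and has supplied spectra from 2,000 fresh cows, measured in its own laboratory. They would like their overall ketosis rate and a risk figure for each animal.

The usual shortcut is to estimate prevalence from the scores by expectation-maximisation, but it can mistake differences in feed or spectrometer for disease and amplify them. Averaging scores instead drags the answer towards 15%. I cannot tell either error's size without diagnoses, so I will request blood tests on randomly chosen fresh cows, regardless of score. About 100 gives prevalence π within ten percentage points, and 400 within five. Then I will multiply each cow's predicted odds by [π/(1 − π)]/(0.15/0.85) and check calibration on other blood-tested cows.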